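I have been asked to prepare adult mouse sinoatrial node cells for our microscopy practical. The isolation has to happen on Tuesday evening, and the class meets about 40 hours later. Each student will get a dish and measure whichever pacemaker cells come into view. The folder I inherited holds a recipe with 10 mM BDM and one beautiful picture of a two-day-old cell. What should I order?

My students need whole dishes preserved, and one picture cannot promise that. In BDM, as without any uncoupler, cells shorten and ball up by 40 hours, sparing only a few. I'll order (S)-nitro-blebbistatin and use 20 µM to keep both length and spindle fraction. Ordinary blebbistatin at about 6.5 µM would keep length but lose some spindles. Since labs' experiences differ, I'll rehearse with one isolation split among these and plain medium, then repeat. In random, wide fields at 0 and 40 hours, I'll measure midline lengths and the percentage elongated, counting round cells too.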